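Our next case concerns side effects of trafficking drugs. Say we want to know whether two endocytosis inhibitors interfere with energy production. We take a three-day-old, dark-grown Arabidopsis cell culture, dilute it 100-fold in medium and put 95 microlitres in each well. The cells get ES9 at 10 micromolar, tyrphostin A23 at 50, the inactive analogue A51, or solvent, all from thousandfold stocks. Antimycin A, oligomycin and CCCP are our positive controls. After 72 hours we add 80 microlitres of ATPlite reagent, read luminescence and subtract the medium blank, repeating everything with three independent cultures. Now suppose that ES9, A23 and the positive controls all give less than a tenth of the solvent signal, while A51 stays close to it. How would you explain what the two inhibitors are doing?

The detail to notice is the 72 hours. Cells turn over their ATP within seconds to minutes, so a direct block of energy production should show well within an hour. After three days, the ATP in a well mainly tells us how many living cells it contains.

Could cell loss alone account for a tenfold drop? It easily could. Dead cells lose their ATP, and the solvent-treated cells have had three days in which to multiply. A sustained block of membrane traffic, or any other toxic action, could kill or arrest cells without first touching their mitochondria. Our positive controls cannot separate these explanations, because a well of dead cells reads the same whatever killed them. A51 tells us only that a related molecule is tolerated.

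We can therefore say that ES9 and A23 leave far less ATP per well, most likely through death or arrested growth, but we cannot yet say that they interfere with energy production. To find out, we repeat the assay at roughly 2, 5, 15 and 30 minutes, scoring viability in parallel wells with fluorescein diacetate and propidium iodide. If ATP falls while the cells are still intact, we have evidence of an early effect on energy metabolism, and oxygen uptake can then distinguish uncoupling from respiratory inhibition. If ATP falls only as cells die, we have been measuring toxicity.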